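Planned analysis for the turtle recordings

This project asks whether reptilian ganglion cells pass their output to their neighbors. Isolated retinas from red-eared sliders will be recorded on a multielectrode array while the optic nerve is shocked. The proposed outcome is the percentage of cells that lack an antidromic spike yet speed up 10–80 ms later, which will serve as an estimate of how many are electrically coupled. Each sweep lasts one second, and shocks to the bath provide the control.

The proposed outcome falls just after massed stimulation of the nerve, when cells may be more excitable regardless of coupling. Neither a silent bath control nor a missing antidromic spike rules this out. In salamander, such early firing generally outlasts a gap-junction block that abolishes the later suppression. That evidence is thin and may not transfer to turtle, so we will check directly.

1. We will give 200 shocks, 1.5 seconds apart, in darkness, retaining cells with resting rates over 1 Hz.
2. We will assess early increases and later decreases, out to 640 ms, independently against the preceding 320 ms, using a Bonferroni-corrected trial bootstrap.
3. We will remeasure those cells under 100 µM meclofenamic acid and let this comparison decide the interpretation.

If suppression vanishes while excitation remains, we will drop the proposed coupling estimate and list intrinsic excitability as one possible cause, alongside chemical excitation, efferents and unblocked junctions. If excitation also vanishes while resting firing holds, coupling gains support. If neither changes, drug action is unconfirmed and the mechanism stays unresolved.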